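Binding reports only the sites that can be reached. The membrane protein mouse TMC1 arrives at the cell surface, yet a reagent that tags external lysines labels it weakly. Those lysines probably lie against the membrane or are tied up in salt bridges.

Likewise, a lipid anchor normally pulls a protein into detergent. When the protein aggregates, some stays in the water and looks anchorless, probably because the lipid is tucked inside. Unfolding the protein lets it cross over.

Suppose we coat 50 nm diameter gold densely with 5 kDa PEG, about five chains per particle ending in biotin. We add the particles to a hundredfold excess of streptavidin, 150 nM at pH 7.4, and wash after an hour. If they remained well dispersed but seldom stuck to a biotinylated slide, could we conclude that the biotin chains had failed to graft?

We would be judging presence through one small group in crowded surroundings, and a covered group looks like a missing one. Our biotin resembles the lysine or the lipid, with equally long neighbours probably covering it. We might discard properly grafted particles.

So no. In this coating, association falls to roughly 10²–10³ M⁻¹s⁻¹, and a hundredfold excess can leave most particles empty. We can't unfold a brush as we would a protein, so keep the 5 kDa tether and shorten the background to 3 kDa. Also try the original batch with micromolar streptavidin. Compare initial capture rates at matched particle concentrations, subtracting a blocked control. If the biotins were there all along, capture should rise sharply.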